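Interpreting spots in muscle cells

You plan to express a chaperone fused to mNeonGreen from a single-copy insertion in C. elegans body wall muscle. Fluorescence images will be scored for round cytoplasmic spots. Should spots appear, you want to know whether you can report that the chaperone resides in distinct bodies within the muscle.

Possible cause: The tag could make the spots. In some worm neuronal cell bodies, unfused mNeonGreen forms foci, weakly even at single copy, while monomeric EYFP stays diffuse. This isn't established for muscle or fusions, so check yours.

Action: Image each tag alone in many muscle cells, matching promoter, expression and age. Similar spots raise suspicion but don't prove yours false. Whatever you see, remake the fusion with monomeric EYFP (A206K) at similar expression.

Decision: Report the spots as possible artefacts until that fusion or staining of the untagged chaperone reproduces them.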